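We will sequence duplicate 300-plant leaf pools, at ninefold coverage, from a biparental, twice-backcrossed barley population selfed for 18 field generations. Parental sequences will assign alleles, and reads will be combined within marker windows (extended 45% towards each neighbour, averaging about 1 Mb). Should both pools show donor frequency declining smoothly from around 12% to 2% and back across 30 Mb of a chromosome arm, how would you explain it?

The likeliest explanation is selection against a donor allele near the bottom of the trough, with linked donor sequence lost alongside it.

Two backcrosses give an expected donor frequency of 12.5%, which selfing alone does not change, so the flanks match expectation. Recombination weakens the association with distance, producing the smooth recovery on either side.

Could the windows distort this by merging sites with different frequencies? At about 1 Mb, they are roughly a thirtieth of the trough's width, so averaging would only slightly blur its minimum. Agreement between pools also argues against sampling noise. Provided the population stayed large enough to limit drift, the region probably reduces fitness under these field conditions.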